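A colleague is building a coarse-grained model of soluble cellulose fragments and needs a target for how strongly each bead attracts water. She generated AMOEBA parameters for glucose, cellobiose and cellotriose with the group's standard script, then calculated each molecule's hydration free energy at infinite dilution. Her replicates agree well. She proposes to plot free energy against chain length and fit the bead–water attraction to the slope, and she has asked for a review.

Most people would fit the slope straight away, trusting any force-field bias to fall into the intercept. Here the likely bias grows with the chain. Standard AMOEBA preparation shrinks hydroxyl oxygen quadrupoles to 0.7 or 0.6 of their gas-phase size, as suits small alcohols. At 0.7, each hydroxyl loses roughly 1 kcal/mol of favorable hydration. Each added residue brings three more hydroxyls, so the slope would be off by about 3 kcal/mol per residue and the beads would attract water too weakly.

Before fitting, she should compare her final parameters with the unscaled multipoles. Wherever an oxygen quadrupole was reduced, she should divide all its components by the factor used, adding no hydrogen scaling, and then repeat the free energy runs in triplicate. β-Glucose should land near −26 kcal/mol. Since the experimental reference is uncertain, she should also look for about 11 glucose–water hydrogen bonds, using a 3.5 Å donor–acceptor cutoff and angles above 145°.

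The new target applies to dilute solutions. In concentrated ones, full quadrupoles make already sluggish diffusion slower still.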